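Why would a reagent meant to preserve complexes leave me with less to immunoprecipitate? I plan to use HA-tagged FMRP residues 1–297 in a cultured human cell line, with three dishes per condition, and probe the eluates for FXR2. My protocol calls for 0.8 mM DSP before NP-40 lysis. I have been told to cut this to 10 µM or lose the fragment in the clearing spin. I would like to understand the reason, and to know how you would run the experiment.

The loss is established, but its cause is unsettled. In a cultured human cell line, 0.5–1 mM DSP moves most of this fragment into the pellet, out of reach of your antibody. At 1–10 µM it is enriched in the soluble fraction, and endogenous FMRP shifts similarly.

DSP passes through membranes and joins amines, while FMRP binds itself, RNA and ribosomes. One possibility is that heavy crosslinking ties the fragment into networks big enough to sediment. Another is that it makes the whole cell difficult to extract with mild detergent. Using less DSP recovers the bait under either explanation, so proceed as follows.

1. Dissolve DSP in dry DMSO and dilute it to 10 µM in PBS just before use. Prepare PBS with DMSO alone for a matching set of dishes.
2. Wash off the medium and leave the cells in these solutions for 30 minutes at room temperature.
3. Stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes.
4. Extract in ice-cold 25 mM Tris-HCl, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol, with protease inhibitors.
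5. Spin, and save the pellet and a little supernatant for your HA blot. Expect the fragment to be largely soluble.
6. Incubate the remaining supernatant with anti-HA beads, wash, elute in reducing sample buffer, and probe for HA and FXR2.

The DMSO dishes tell you what the crosslinker contributes. Pull-downs at 10 µM recover known partners, but how much crosslinking remains at that dose is unknown, so it might capture no more than leaving DSP out.

Replace 0.8 mM with 10 µM for this run. Keep it if FXR2 recovery beats the DMSO control, and otherwise try an intermediate dose or drop the crosslinker.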